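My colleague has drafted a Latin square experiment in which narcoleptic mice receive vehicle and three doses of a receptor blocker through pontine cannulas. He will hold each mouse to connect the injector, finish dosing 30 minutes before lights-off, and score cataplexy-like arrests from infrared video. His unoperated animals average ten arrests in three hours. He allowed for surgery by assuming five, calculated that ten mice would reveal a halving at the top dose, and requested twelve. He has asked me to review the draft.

The assumed control count of five is the main weakness. A pontine implant combined with a recent vehicle infusion can eliminate about 95% of arrests, so he should expect around 0.5, with half or more of his vehicle sessions empty. A working blocker would then look much like vehicle. Experience with intraperitoneal saline would give no warning, since that leaves arrests near baseline. I recommend these revisions.

1. Plan on 5% of the unoperated count, and check the design at 2% and 10%.

2. Measure the real figure, because support for that percentage is narrow. Film pilot mice before surgery, after recovery without infusion, and after vehicle. This separates the implant's contribution from the infusion's.

3. Raise the vehicle rate before testing suppression. Longer recovery, habituation, remote infusion and palatable food are untested options to pilot. He should not rely on a running wheel.

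4. Recalculate with n = 7.85 × [1/m + 1/(Rm)] / (ln R)², which gives 80% power at a two-sided 5% level. Here m is each mouse's expected vehicle count summed over sessions, and R is the rate ratio. A halving from 0.5 needs roughly 100 mice, or about 250 and 50 under the two alternative assumptions. Extra session variability adds more, so he should confirm by negative binomial simulation from the pilot.

5. Analyze counts and durations separately. Durations are roughly exponential, so a mean of N arrests has a relative standard error near 1/√N. Six vehicle arrests would give about 40%, which cannot establish that duration is unchanged.

6. Keep every treatment within the same implanted mice, with randomized orders and four or five days between sessions. Report preoperative rates, and score wheel running and inactivity for general effects. If a dose raises counts without reaching the preoperative rate, it may partly be undoing the procedure's suppression.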